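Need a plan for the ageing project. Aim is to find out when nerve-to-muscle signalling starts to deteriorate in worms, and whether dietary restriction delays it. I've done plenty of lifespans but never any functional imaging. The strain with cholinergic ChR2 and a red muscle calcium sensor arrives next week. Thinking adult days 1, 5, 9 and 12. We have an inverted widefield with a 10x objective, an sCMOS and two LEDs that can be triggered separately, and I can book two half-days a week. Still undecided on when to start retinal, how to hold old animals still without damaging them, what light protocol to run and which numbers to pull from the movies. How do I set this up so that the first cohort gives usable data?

Run a pilot on days 1 and 9 first, choosing a pulse that gives half-maximal responses in young adults, since strong stimulation can hide early decline in the peak.

Start retinal at L4 (100 µM in plates), refresh every two days and keep worms dark. Match dosing across diets and include no-retinal controls. Mount on 5% agarose with 0.1 µm polystyrene beads for under ten minutes, without levamisole or azide.

Image at 20 to 50 frames/s under dim yellow-green light. After five seconds of baseline, give 10, 30, 100 and 1,000 ms blue pulses, 30 seconds apart, at around 1 mW/mm². Finish with about 30 seconds of continuous blue, since weak release can leave peaks normal but fade sooner. Check in the pilot whether this holds for ageing.

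Extract baseline brightness, peak ΔF/F0, rise rate, the short-to-long pulse response ratio and the fraction of the peak left after continuous light. Stagger cohorts so each session mixes ages and diets, aiming for 15 fresh animals per group across three replicates.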